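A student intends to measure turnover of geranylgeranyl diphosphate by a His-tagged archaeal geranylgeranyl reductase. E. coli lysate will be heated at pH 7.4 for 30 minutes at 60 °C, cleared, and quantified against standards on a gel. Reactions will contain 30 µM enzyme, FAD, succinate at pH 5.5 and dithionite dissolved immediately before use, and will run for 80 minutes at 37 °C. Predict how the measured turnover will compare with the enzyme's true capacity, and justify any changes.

Model answer. Dithionite that has oxidised in storage is the obvious worry, but here the solution is made fresh.

More important is that the amount of catalyst is established before its last change of environment. Such a measurement describes the stock. If the new surroundings make the protein insoluble, the recorded concentration stays the same while the dissolved concentration falls, and nothing in the earlier measurement gives warning.

The gel here describes a neutral, heat-enriched stock. On limited, qualitative evidence, this reductase prepared in that way largely precipitates at pH 5.5. Much less than 30 µM would remain dissolved, so turnover should be underestimated, perhaps badly enough to suggest an inactive enzyme. Possible explanations include slight heat damage and aggregation with residual host proteins or nucleic acids.

The student should replace heating with metal-affinity purification, which yields reductase that tolerates the drop in pH. Clarified lysate is bound to cobalt or nickel resin, washed with neutral buffer, and eluted at pH 7.4 with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. The enzyme first meets acid at reaction assembly, in 100 mM succinate, and the final pH is measured because the eluate also buffers. An aliquot should be held under those conditions for 80 minutes and centrifuged, and a gel should then place the reductase in the supernatant.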